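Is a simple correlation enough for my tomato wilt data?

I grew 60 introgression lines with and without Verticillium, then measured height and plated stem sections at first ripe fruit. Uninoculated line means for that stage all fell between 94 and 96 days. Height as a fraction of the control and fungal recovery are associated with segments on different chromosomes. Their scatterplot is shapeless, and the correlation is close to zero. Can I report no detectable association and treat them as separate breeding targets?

Your uninoculated lines all ripened between 94 and 96 days, and that settles the main thing I would have asked about.

In populations with a wide spread of maturity, stunting and colonisation can each track development time. That contributes a correlation equal to the product of their individual correlations with maturity, even when the traits map apart. It can make the least stunted lines the more colonised ones, or mask a relationship running the other way. A two-day spread over three months leaves almost no room for this. You also took the dates from healthy plants and plated at a common stage, so adjusting for maturity would add nothing useful.

So yes, report the ordinary correlation with its confidence interval and the scatterplot. "No detectable association" is the right wording, because 60 lines cannot exclude a weak one. Keep scoring and selecting both traits, since height tells you little about the fungus in these stems, and confirm your chosen lines in another season as you normally would.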